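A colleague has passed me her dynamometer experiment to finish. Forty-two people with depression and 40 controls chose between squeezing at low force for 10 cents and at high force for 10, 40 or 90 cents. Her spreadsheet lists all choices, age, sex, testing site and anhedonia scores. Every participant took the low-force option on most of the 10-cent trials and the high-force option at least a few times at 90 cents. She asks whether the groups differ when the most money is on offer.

Everyone mostly chose the easy squeeze when the hard one paid nothing extra. That tells me nobody here chose hard throughout. Since everyone also worked for 90 cents at times, nobody chose easy throughout either.

I look for this because always-hard responders can be several times more frequent in a patient group. When they are, they push its whole curve upward, suggesting extra willingness at poor pay and obscuring reduced effort at good pay in the other patients. I would then count them by diagnosis and show results both including and excluding them, since a mixed model may handle them poorly. Reports of that imbalance are inconsistent, which is why each dataset needs its own look.

In this one the count is zero in both groups, and an exclusion analysis would simply repeat the full one. I will use all 82 participants in an ordinary mixed logistic regression, with group by reward, age, sex, site, and individual intercepts and slopes. She will get the 90-cent contrast and its confidence interval, alongside those for the lower offers.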